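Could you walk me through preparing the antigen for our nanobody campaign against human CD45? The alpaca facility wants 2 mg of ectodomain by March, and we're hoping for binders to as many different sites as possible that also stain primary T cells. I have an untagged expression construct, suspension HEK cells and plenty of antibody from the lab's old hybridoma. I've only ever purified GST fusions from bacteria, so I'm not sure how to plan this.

I'd capture it on a column made from your antibody, then polish by size exclusion. First check that the clone is pan-CD45 and immunoprecipitates nearly all your ectodomain, since isoform- or glycan-dependent antibodies can select a subset. With such heavy glycosylation, that subset may present even distant epitopes differently despite being properly folded. Check your construct too: RABC offers the most sites, while RO favours shared epitopes.

Pilot with 50 mL, then aim for 4 mg to cover panning.

- Transfect 1 to 2 L, depending on pilot yield, with 1 mg DNA and 3 mg PEI per litre. Harvest and filter on day five or six.
- Couple 10 to 20 mg purified antibody to 3 to 5 mL NHS-Sepharose in amine-free buffer, and run a blank elution.
- Load at 1 mL/min in the cold, keep the flow-through and wash with PBS.
- Elute with 0.1 M glycine, pH 2.8, into one-tenth volume of 1 M Tris, pH 8.5. If it aggregates, try 3 M magnesium chloride and desalt into HEPES saline.
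- Remove leached antibody with protein G, since it is immunogenic, then run Superose 6 in PBS.
- Confirm folding with conformation-sensitive antibodies, check endotoxin and freeze aliquots. Broad gel bands are normal.

If much of the pilot's CD45 escapes a second pass over fresh resin, the antibody is probably selective. Use anion exchange or add a cleavable His tag, and check whether epitopes differ by testing equal amounts of both preparations with antibodies to several sites. Later, include a panning round on primary T cells, whose glycans differ from HEK's.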